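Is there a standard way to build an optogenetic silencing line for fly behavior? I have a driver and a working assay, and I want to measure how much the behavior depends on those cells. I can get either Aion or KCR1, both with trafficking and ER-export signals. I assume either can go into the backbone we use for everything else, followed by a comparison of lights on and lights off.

The backbone depends on the opsin. Start tagged Aion at 5xUAS: that can silence, while 20xUAS can disturb behavior before activation, although the evidence is limited to one cell type. KCR1 can work well at 20xUAS, so use those validated lines.

Comparing lights on with lights off misses existing impairment, which makes the cells seem less important. For either protein, first test retinal-fed, unlit animals against driver-only and effector-only controls. If they behave abnormally, rule out stray light, reset Aion with 595 nm light, and retest. If the problem stays, lower expression.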